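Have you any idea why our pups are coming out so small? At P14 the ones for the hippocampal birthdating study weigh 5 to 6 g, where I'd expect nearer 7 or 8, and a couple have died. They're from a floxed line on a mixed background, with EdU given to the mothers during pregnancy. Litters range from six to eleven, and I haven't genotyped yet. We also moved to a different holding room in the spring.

My first suspect is the prenatal EdU, which can stunt growth, especially with repeated doses. Competition in the big litters probably adds to it. Plot weight against litter size, compare with uninjected litters in the same room, and genotype now, including any dead pups you kept.

- If only injected litters are small, even those of six, blame the treatment. Try a single 10 to 25 mg/kg dose alongside saline controls, and fall back on BrdU at 50 mg/kg if stunting persists.
- If mainly the big litters are small, milk is limiting. Cull or foster to six to eight by P3 and feed breeder chow.
- If runts sit beside normal littermates and Cre is in the cross, suspect genotype. Check for germline recombination too, and use pups without Cre if the study allows.
- If uninjected litters and other lines have also slipped since spring, look at room temperature, lighting, vibration and diet. Add nesting material and move breeders to a quiet rack.

For now, put wet mash and gel on the cage floor, weigh daily, and have the vet check the pups and dams. Look at the incisors and delay weaning small pups to about P28. Record body and brain weights at collection, because stunting can itself alter hippocampal cell counts.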